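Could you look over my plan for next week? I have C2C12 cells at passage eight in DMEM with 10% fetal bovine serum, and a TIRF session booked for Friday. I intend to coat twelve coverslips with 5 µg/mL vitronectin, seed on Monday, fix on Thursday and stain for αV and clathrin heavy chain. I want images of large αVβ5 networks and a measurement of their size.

Switch to fibrillar collagen I. Neutralize it on ice, spread it very thinly and polymerize for 30 minutes at 37 °C. Networks should appear by Thursday, whereas vitronectin needs roughly ten days to produce large ones. Keep a few vitronectin coverslips alongside, since that timing difference has not been rigorously quantified.

Add stonin1 to your staining, and measure the interconnected regions where it overlaps αV. Treat clathrin plaques as a separate measurement. They occupy only a minority of each network, so tracing them would badly underestimate its size.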